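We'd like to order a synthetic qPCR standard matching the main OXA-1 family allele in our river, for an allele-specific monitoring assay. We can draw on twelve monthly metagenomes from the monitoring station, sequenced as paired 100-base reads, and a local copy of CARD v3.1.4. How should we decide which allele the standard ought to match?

One might fear an unrepresentative sample, but your monthly series covers the seasons.

The riskier step is letting partial observations select a complete reference. A short match says nothing about the rest of an entry, so an abridged record can collect more votes than its original.

In your database, OXA-33 and OXA-140 are abridged records of OXA-4. Ranking by hits could persuade you that you need two assays for one gene. Choosing OXA-1 on reputation could leave your assay mismatched at the very bases it is meant to discriminate.

Align the leading references with the whole family, and follow each shortened entry to every full-length allele containing it. Plentiful hits to those two point to OXA-4, even if it ranks low. Because your river's allele still has to be established, assemble each month and compare complete predicted genes with the full-length candidates. Map the reads back to look for minority alleles at the distinguishing sites, and base your order on the assembled gene that those reads support.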